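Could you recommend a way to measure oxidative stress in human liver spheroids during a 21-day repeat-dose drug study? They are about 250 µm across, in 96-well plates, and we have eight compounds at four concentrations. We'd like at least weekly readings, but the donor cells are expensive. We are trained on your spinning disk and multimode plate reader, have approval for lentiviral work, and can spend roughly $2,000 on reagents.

I would use lentiviral Grx1-roGFP2 and image the same spheroids on the spinning disk throughout. It reports glutathione oxidation without consuming cells, and the ratio is largely independent of expression level. Choose the cytosolic version unless you specifically suspect mitochondrial toxicity.

Transduce the cells as you seed them, because virus penetrates formed spheroids poorly. Pilot MOIs of about 3, 10 and 20 with an EF1α promoter, allow five to seven days for aggregation, and compare albumin and CYP3A4 activity with untransduced spheroids. Use ultra-low-attachment plates with thin, clear bottoms.

Four spheroids per condition makes 128, which fits on two plates with controls. Give each plate matched vehicle wells, untransduced spheroids for background, and separate positive controls treated acutely with 50 to 100 µM menadione. Check each compound's top dose for fluorescence in untransduced spheroids too.

Excite at 405 and 488 nm, collect around 525 nm, and take a short stack through the outer 40 to 50 µm at 20x, since deeper ratios become unreliable. Keep settings fixed and the plate at 37°C with CO2. Read before dosing and on days 1, 7, 14 and 21, always at the same interval after a medium change. An extra reading four hours after the first dose catches transient stress. Calibrate spare wells with 1 mM diamide and 10 mM DTT. Track raw brightness too, since prolonged redox disruption may dim some sensors, though this is uncertain for roGFP2. If a treated group fades in both channels, repeat the calibration on one of its spheroids. Report dark or unresponsive ones as unmeasurable, and fix and stain them alongside vehicle controls for the lipid damage marker 4-hydroxynonenal.

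Save spent medium for albumin and LDH, and finish with CellTiter-Glo 3D on the plate reader, so you can tell whether oxidation precedes injury. Assay LDH fresh or use its storage buffer, as freezing reduces activity. Allow roughly $800 for plasmid and virus, $400 for plates and chemicals, and $800 for assays, subject to quotes.

If transduction is poor or the spheroids arrive preformed, use GSH/GSSG-Glo instead. It is destructive and may require pooling, so restrict weekly sampling to vehicle and one or two concentrations. CellROX is useful as an endpoint check, but unsuitable for following the same spheroids for weeks.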